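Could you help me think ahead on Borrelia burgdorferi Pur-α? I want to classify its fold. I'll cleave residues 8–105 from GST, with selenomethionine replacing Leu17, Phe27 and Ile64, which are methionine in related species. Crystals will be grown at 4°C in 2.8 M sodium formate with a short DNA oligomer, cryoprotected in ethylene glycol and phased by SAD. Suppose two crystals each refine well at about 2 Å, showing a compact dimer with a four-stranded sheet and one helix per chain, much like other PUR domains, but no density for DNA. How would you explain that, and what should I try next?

My first thought is whether the three selenomethionines could have distorted the fold. They probably sit in hydrophobic positions, but they would have to rearrange the sheet or dimer to change the classification. Related proteins tolerate methionine at these sites, and an accidental misfold would hardly reproduce the PUR architecture. At most I'd expect local packing changes.

Then I wonder where the DNA went. Sodium formate at 2.8 M strongly screens the electrostatic contacts that help proteins bind nucleic acids, so even a good ligand could stay in solution. Lattice contacts or an unsuitable sequence could also exclude it. Bound but wholly disordered DNA seems less likely, since I'd expect a few anchored nucleotides to show at 2 Å.

I'd therefore classify this as a PUR fold, with two single-repeat chains forming one domain, crystallized without DNA most likely because of the salt. That is no evidence against binding. Next I'd measure binding to purine-rich single-stranded oligomers by fluorescence anisotropy, comparing wild type and the substituted protein in about 100 mM salt, then titrating in formate. I'd rescreen the best complex in low-salt PEG conditions with a slight DNA excess, and solve it by molecular replacement using the present model.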